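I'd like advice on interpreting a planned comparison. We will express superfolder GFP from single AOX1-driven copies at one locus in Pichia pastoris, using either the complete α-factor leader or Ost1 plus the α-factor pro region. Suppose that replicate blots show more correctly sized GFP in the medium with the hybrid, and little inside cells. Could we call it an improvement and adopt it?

Whenever two aids are combined, I ask whether one has become a needless burden. For this GFP, cotranslational Ost1 removes the entry problem at the endoplasmic reticulum that the pro region otherwise eases. Keeping both can reduce yield where Vps10 carries GFP off to the vacuole, as in wild-type Saccharomyces cerevisiae.

That penalty needs substantial vacuolar diversion. In Pichia, vacuolar superfolder GFP is negligible and the hybrid works well, so your result would mean just what it seems to.

Yes, adopt it. Other labs get varying rankings with other proteins, so each needs checking, but your planned blots are that check for this one. Load equal culture equivalents, report the improvement for superfolder GFP in Pichia, and carry on with the hybrid.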